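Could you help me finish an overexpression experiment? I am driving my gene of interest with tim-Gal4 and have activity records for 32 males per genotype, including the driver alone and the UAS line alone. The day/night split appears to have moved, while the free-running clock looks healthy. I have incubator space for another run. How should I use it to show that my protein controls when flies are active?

Concluding that now could assign your protein a function it lacks. Even an irrelevant protein expressed with tim-Gal4 can move that split and leave period and rhythm strength intact. Your controls miss this because neither produces a UAS-encoded protein. Use the space to run your three genotypes beside UAS-lacZ and UAS-luciferase, each with and without the driver, matched for background and copy number. For every fly, divide mean day minus mean night activity by their sum. Credit your protein only if its scores consistently differ from those of both expressed reporters and both original controls.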